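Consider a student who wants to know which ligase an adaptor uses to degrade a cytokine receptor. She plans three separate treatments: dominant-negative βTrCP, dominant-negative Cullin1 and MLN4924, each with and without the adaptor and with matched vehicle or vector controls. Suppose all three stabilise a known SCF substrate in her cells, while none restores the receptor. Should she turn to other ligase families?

Failed rescue can mislead when dominant-negative βTrCP is the only evidence, as that construct misses some βTrCP-dependent effects of Vpu despite rescuing a control. Rescue by either broader inhibitor would therefore call for a double βTrCP knockout and add-backs.

Here, however, both broader inhibitors are negative, and the known substrate shows that both are working. Dominant-negative Cullin1 and MLN4924 inhibit SCF ligases whichever F-box protein they carry, so her reasoning does not depend on the βTrCP construct. She should move SCF ligases down her list and examine other families.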